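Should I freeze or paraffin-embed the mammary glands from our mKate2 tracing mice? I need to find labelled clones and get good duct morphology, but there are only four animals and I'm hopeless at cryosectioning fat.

I'd paraffin-embed most of the glands. You'll get much better duct morphology and easy serial sections, and mKate2 can stay fluorescent through processing, so you may not need an antibody. Each mouse has two large fourth glands, so embed one and keep its partner for whole-mount imaging.

Spread each gland on a slide and fix in 4% paraformaldehyde overnight at 4°C. Use a long processing schedule for fatty tissue, then cut 5 µm sections onto charged slides.

Pilot one spare gland first, since weak expression or long fixation could leave too little signal. Dewax, rehydrate and mount with DAPI alone, skipping retrieval. Image through a Texas Red filter alongside a reporter-negative control at the same exposure. If clones stand out, use an adjacent H&E for morphology.

If they're faint, choose an antibody validated for mKate2 or its relative TagRFP, because many anti-RFP antibodies target DsRed derivatives and recognise it poorly. Start with citrate retrieval at pH 6 for 20 minutes at about 95°C. Co-stain for keratins 8 and 14 to distinguish luminal from basal clones, using 488 and 647 because 594 overlaps mKate2. Check for bleed-through, and remember that retrieval may dim the native signal.

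The alternatives each have their place:

- Cleared whole mounts are best if clones are rare or you need their full size, since thin sections can make one clone look like several. Fix for about two hours, clear with an aqueous method such as FUnGI or CUBIC, and image by confocal.
- Frozen sections are the fallback if native signal and antibody both fail. Fix lightly, sink in 30% sucrose, embed in OCT and cut at 20 to 50 µm at around minus 30 to 35°C. Tape transfer helps considerably with fat, or a histology core could cut them.

If the tracing schedule allows, finish the pilot before collecting the other three animals. Freezing a fixed thoracic gland from each is cheap insurance.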